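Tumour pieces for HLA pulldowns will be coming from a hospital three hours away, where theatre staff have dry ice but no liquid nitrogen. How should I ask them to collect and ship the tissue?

Ask them to freeze the tissue on dry ice straight away and ship it on dry ice. That works well for HLA pulldowns, and prompt freezing without later thawing matters more than liquid nitrogen.

Agree beforehand with pathology who will release fresh tissue, so it doesn't go into formalin. Ask for viable, non-necrotic tumour, ideally 0.5 to 1 g, although 100 mg is often workable. Aim to freeze within 30 minutes of removal, keeping it in a pot on wet ice meanwhile.

They should rinse off blood briefly in cold saline, blot, and cut pieces about 5 mm across. These go into prechilled screw-cap cryovials, buried in crushed dry ice, without medium, OCT or RNAlater. Have them record excision and freezing times, and freeze a separate piece for sequencing, plus normal tissue if available.

Ship the same day, or hold at minus 80 °C, never minus 20. Use about 5 kg of dry ice in a vented insulated box, with leakproof secondary packaging, marked UN1845 and, where applicable, UN3373. Avoid Friday dispatches, and transfer straight to minus 80 on arrival.

Send kits with labelled, preweighed vials and a one-page instruction sheet, so you can get tissue weights without thawing anything.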